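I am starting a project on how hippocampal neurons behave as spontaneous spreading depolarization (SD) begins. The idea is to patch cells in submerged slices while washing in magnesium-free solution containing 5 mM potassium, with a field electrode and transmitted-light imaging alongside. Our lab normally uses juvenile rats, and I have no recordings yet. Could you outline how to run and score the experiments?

Your most important decision is to use mice, with solution flowing both over and under the slice. Juvenile rats seem a natural choice, but their submerged slices give little or no SD in this medium, even with that flow. They mostly give seizure-like events (SLEs).

1. Budget for the actual preparation. Allow for SD in about eight of ten mouse slices with two-sided flow, but only two of ten with flow across the top. Better oxygenation is a likely but unproven reason.

2. If you are tied to rats, revise the aim. Focal potassium gives you triggered SD, while a true interface chamber permits spontaneous SD but is poorly suited to patching. Failing those, study SLEs, anticipating them in 50–90% of slices.

3. Cut 350 μm horizontal slices and perfuse at 5–7 mL/min and 32°C. Put the field electrode in CA3, where SD usually starts, since CA1 misses about half. Stay for the entire hour, as first events in mice take around 35 minutes.

4. Identify events from DC and optical signals, because their opening bursts look alike. Mouse SLEs are trains above 1 Hz lasting about 40 seconds, with a shift near −0.7 mV and an almost simultaneous 2–4% rise in transmission across subfields. SD gives about −3 mV and a 13–18% rise that travels at 3–4 mm/min. Draw cutoffs from your own distributions.

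5. Score both events in every slice, since mouse slices with SD tend to have about half as many SLEs.

6. If you try rats and see no SD, run mouse slices as a positive control. Report a 95% upper bound of about 3/n for n negative slices, noting that clustering by animal raises it.

The evidence behind these rates is narrow, and strain or scoring rules may move them, so check your yield in the first few animals.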